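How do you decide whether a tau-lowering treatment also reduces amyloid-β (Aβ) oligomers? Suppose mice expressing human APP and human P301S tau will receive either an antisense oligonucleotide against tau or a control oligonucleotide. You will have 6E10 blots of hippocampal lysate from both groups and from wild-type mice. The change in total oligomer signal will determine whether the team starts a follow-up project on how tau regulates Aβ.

A hasty total could suggest that lowering tau clears Aβ when Aβ has not changed at all. Hippocampus from PS19 mice, which express human tau but no human APP, gives a band of about 55 kDa on 6E10 blots. If this is 6E10 binding tau, the likely but unconfirmed explanation, your treatment could fade the band simply by removing tau. It could instead be mouse IgG heavy chain detected by the secondary, even after perfusion. Its presence in mice with both transgenes is not established, but plan for it, because a wild-type lane alone cannot settle its identity.

1. Quantify each band separately on unsaturated images, and normalize for loading.
2. Calculate each mouse's oligomer total without any band near 55 kDa, and compare the groups on that total. This is the most important step. It guards against either cause, though it may miss real Aβ of that size.
3. Record the excluded band separately as unidentified. If it is all that changes, you have not yet shown an effect on Aβ.

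If the decision hinges on that band, continue as follows.

4. Obtain tau-only lysate of the same age, brain region, extraction and tau variant.
5. Load equal amounts of experimental, tau-only and wild-type lysate on duplicate blots. Probe one with 6E10 at 1:500, omit it from the other, and use anti-mouse HRP at 1:10,000 on both. These conditions are workable, but the control has no demonstrated advantage over others.
6. Image both at equal exposure. This distinguishes 6E10 binding from secondary binding, without proving that the protein is tau.
7. If the band appears without 6E10, try IgG depletion and repeat. If it depends on 6E10 and occurs in tau-only lysate, try tau immunodepletion against a mock depletion.
8. If all controls are blank, confirm the band with an end-specific Aβ antibody, since 6E10 also detects APP fragments.

Unless that work identifies the band as Aβ, base the follow-up decision on the total from step 2.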